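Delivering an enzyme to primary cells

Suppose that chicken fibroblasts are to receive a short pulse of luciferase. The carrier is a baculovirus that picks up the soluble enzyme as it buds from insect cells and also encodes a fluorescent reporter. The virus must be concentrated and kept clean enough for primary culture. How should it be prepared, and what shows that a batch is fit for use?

Reporter titre measures gene delivery, which can survive handling that ruins protein delivery. In baculovirus passively loaded with fluorescent protein, filtering the concentrate severely reduces protein delivery to mammalian cells while barely lowering titre. Luciferase is untested, so treat the customary final filtration as a risk, and judge batches by early enzyme delivery as well as titre. For these fibroblasts, pass the clarified, dilute supernatant through 0.45 µm PVDF, pellet at 80,000 × g for 90 minutes, resuspend aseptically in ice-cold sterile PBS, and use the concentrate unfiltered.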